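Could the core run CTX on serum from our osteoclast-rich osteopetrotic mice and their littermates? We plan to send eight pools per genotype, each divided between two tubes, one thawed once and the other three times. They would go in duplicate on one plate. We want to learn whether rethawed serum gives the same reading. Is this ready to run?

Your genotypes differ in how many cells contribute to the marker, which matters whenever abundance could be mistaken for activity. Reporters for gene silencing have a comparable weakness, as the remaining fluorescence can reflect a target's position besides the silencer's strength. In mice like yours, CTX can be elevated despite failed resorption, probably through sheer osteoclast numbers, so diagnosing them takes a culture assay.

You, however, are comparing each pool with itself. Whatever raised its CTX in the animals raised it equally in both tubes, and can't create a difference between them. Send the samples as planned, and we'll report the paired ratios with their confidence interval.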